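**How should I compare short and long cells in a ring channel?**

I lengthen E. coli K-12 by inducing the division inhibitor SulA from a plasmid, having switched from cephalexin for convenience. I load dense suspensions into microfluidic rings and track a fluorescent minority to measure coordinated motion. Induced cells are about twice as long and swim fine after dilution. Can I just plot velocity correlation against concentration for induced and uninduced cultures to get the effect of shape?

**Best answer**

First find out whether your cells stick together. With only a minority labeled, you could easily overlook aggregates, and two cells in one aggregate would look beautifully coordinated.

Cephalexin elongation can strongly promote clumping by the surface protein Antigen 43. Whether SulA induction does so in your strain is an open question, so it needs its own check. Swimming after dilution does not settle it, because adhesion depends on encounters.

Here is what I would do.

1. Hold induced and uninduced cultures at your top concentration for the length of your longest run. Look at all the cells in phase contrast, or compare settling. If neither aggregates, you need no new strain.
2. If you find clumps, see whether deleting flu, which encodes Antigen 43, removes them. If so, put your plasmid in Δflu and use that background for both conditions. Otherwise, investigate other adhesins.
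3. Validate the replacement. Uninduced mutants should show about the same collective motion and chemotaxis as the parent. Induced mutants should swim normally and stay apart when concentrated.
4. Load both lengths at equal volume fractions, spanning roughly 0.0005 to 0.1, in identical rings. Measure concentration and swimming speed where you record, and include several channel heights.
5. Calculate C(r) = ⟨v(x)·v(x+r)⟩/⟨v²⟩ from pairs of tracked cells separated by r. Compare how far it rises above each condition's dilute baseline.

Don't assume something is broken if the long cells turn out less coordinated. For nonsticky cells of about double length, a reasonable expectation is weaker collective motion at depths of a few tens of micrometers, and little difference below about ten. That is not established for rings or for SulA, so let your own height series decide.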